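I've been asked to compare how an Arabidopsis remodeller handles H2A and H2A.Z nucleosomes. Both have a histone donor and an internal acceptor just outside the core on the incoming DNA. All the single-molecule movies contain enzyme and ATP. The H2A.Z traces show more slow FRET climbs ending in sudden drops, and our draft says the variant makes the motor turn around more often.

Those drops could be failed attempts caused by the dye entering the core. For each variant, I'll run matched sliding gels with entry-labelled, exit-labelled and unlabelled nucleosomes, comparing product intensity over total nucleosome intensity. If the entry label reduces sliding, I can't call the drops reversals.

Binding alone can give half the climb and just as many resets, so I'll also record enzyme-free, enzyme-only and non-hydrolysable analogue controls, crediting hydrolysis only with the excess. Evidence for dye obstruction is limited and labs disagree, so I need to check our enzyme directly.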